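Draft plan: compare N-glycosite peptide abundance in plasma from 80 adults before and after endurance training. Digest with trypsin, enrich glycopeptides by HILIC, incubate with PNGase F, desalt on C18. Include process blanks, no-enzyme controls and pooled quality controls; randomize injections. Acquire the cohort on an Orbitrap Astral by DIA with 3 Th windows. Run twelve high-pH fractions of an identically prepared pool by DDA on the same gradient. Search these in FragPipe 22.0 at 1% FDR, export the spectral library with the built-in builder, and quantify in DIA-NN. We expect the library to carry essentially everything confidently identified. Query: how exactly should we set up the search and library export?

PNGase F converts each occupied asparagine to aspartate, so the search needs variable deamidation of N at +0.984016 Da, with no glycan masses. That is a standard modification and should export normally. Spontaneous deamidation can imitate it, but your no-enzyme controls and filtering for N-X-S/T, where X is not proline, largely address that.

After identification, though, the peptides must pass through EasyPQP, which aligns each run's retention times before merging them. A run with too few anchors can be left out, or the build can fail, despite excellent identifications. That possibility comes with any fractionated library, however. It shows up in the log and can be dealt with by rebuilding against another reference, so it is no reason to redesign the experiment.

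Is there anything about these particular peptides that the builder could not represent? Intact glycopeptides would raise that question, because each glycan is an unusual mass that the builder has to recognize. Here both the cohort and the pool go through PNGase F before injection. The N-glycans are gone, and whatever their composition was, they all leave the same ordinary deamidation. I therefore expect the library to carry essentially everything confidently identified.

Go ahead as drafted. Search the twelve fractions together in a closed tryptic search against human sequences with contaminants and decoys, leaving glycan searching off. Set fixed carbamidomethyl C if that matches your alkylation, with variable N deamidation at +0.984 Da and M oxidation. Filter at 1% FDR, export with the built-in builder, confirm in the log that all twelve runs went in, and give the library to DIA-NN.

For the training comparison, keep peptides deamidated within N-X-S/T, and set aside any that are similarly abundant in the no-enzyme controls, since their mass shift cannot be credited to glycan removal.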